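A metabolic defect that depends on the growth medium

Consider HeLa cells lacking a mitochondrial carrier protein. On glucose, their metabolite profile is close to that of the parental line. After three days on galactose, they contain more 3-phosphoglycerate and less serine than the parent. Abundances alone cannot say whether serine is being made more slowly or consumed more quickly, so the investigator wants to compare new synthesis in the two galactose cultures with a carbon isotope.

A tracer need not be the sugar that supports growth. Galactose enters glycolysis slowly, and glutamine contributes little label to 3-phosphoglycerate. Glucose labels it within minutes, often too soon to undo a defect established over days.

The investigator therefore adds concentrated [U-¹³C₆]glucose to the undisturbed medium and extracts after 10–30 minutes. When 3-phosphoglycerate has a substantial, similar M+3 fraction in both lines, smaller fractions in phosphoserine and serine indicate impaired synthesis. This compares routing of added glucose, not absolute flux on galactose. The method is lightly tested, so enzyme assays make a useful check.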